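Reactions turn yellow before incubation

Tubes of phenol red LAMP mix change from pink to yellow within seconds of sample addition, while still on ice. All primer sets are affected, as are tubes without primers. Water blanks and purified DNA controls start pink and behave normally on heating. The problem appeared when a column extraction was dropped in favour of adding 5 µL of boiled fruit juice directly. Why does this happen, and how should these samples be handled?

The juice is acidifying the mix. Phenol red reports the pH drop caused by amplification, so the reaction is only weakly buffered. Fruit acids survive boiling and turn it yellow immediately, whereas the column used to remove them. These results are invalid and the samples need retesting.

The simplest fix is less juice. Dilute it 1:10, 1:50 and 1:100 in nuclease-free water, and add 1–2 µL per 25 µL reaction. Run each dilution with and without a low-level target spike, since polyphenols and polysaccharides can inhibit even when the colour looks right. Choose the least diluted sample that starts pink and amplifies the spike about as quickly as a water control. Known negative juice should remain pink throughout heating.

Dilution costs sensitivity. If that matters, bring the juice to about pH 8 with dilute NaOH before adding it, avoiding strong Tris buffer, which can mask true positives. For bacteria or yeasts, another option is to spin 1 mL of unboiled juice at 10,000 × g for five minutes, wash the pellet and boil it in 50–100 µL water. This removes acid while concentrating cells.

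For scarce targets or strongly coloured juices, return to the column and elute in water. Acidity varies with fruit and ripeness, so check that every tube is pink before incubation.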